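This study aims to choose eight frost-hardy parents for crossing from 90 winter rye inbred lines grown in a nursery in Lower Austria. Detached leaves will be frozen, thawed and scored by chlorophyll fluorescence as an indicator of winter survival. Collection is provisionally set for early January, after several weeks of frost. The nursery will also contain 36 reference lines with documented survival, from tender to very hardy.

Sampling will be extended to late February. In this region's wheat and triticale, February leaves predict survival moderately to strongly, whereas January leaves mostly predict weakly despite prior frost. Because rye could differ, all entries will be measured on both dates, and reference readings will be correlated with documented survival. Correlations between fluorescence parameters are unreliable signs of validity and will not count. Parents will be chosen from the better date if its reference correlation reaches our working threshold of 0.6. Otherwise, whole-plant freezing and regrowth will determine the choice.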